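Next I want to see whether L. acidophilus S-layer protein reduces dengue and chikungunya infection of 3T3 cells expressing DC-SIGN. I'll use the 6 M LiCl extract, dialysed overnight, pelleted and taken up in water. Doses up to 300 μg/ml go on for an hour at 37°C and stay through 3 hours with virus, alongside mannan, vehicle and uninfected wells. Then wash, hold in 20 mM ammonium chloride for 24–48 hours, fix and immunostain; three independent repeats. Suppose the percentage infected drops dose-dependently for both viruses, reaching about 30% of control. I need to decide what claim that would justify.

My readout is the fraction of surviving cells that have made enough viral antigen to stain. Ammonium chloride blocks further endosomal entry after the wash, so I am mostly measuring one round of infection begun while the extract was present. Anything that impairs attachment, uptake or subsequent antigen production would lower it.

Could I simply be damaging the cells? Losing cells at random would not change a percentage. To reach 30% of control, the extract would have to remove susceptible cells selectively or substantially disable those remaining. After only four hours of exposure, that seems unlikely without obvious thinning or altered morphology, which I can check from nuclear counts and extract-treated uninfected wells. Lithium carryover is also a weak explanation, because dialysis followed by pelleting should remove nearly all of it, and the vehicle wells cover the added water.

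What would I see if there were no DC-SIGN blockade at all? Possibly the same curve. S-layer protein assembles into particles when the salt is removed, and these could trap virions or coat cells during the shared incubation. The extract may also carry other wall components. Inhibition of two unrelated viruses fits a shared receptor, but it fits these alternatives too. Mannan inhibition would show that infection uses the lectin without showing that my extract acts there. This limits the mechanism I can claim, though the reduction would still be real.

With the monolayers intact, I would claim that the L. acidophilus S-layer preparation dose-dependently reduces dengue and chikungunya infection of DC-SIGN-expressing 3T3 cells, by up to about 70%, consistent with an effect early in infection. I would offer DC-SIGN blockade as the likely hypothesis. To assert it, I would need binding competition and evidence that infection through a DC-SIGN-independent route is spared.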